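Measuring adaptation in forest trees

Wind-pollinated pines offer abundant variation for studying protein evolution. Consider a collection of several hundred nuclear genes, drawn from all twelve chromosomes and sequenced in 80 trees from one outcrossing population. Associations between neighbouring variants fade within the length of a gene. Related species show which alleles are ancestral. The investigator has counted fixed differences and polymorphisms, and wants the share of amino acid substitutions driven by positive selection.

The first thing to establish is whether the sites are inherited as one block. When they are, a spreading beneficial mutation can fix the slightly harmful ones linked to it. Variants above 75% frequency carry the evidence, and an analysis that removes them tends to find too much adaptation.

These pine genes lie on many chromosomes, and associations decay even within genes. Recombination is evidently separating their variants, so the conventional McDonald–Kreitman calculation is appropriate.

Retain polymorphisms with derived frequencies from 15% to 75%. The lower limit removes many deleterious variants that will never fix, while the upper one removes beneficial variants nearing fixation. Count the retained amino acid variants, PA, and silent variants, PS, along with the corresponding substitutions, kA and kS. The adaptive number is a = kA − kS × PA/(PS + 1), and the requested share is a/kA. Resample genes to obtain a confidence interval. As usual, the result may be somewhat conservative, because some mildly harmful variants persist above 15%.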